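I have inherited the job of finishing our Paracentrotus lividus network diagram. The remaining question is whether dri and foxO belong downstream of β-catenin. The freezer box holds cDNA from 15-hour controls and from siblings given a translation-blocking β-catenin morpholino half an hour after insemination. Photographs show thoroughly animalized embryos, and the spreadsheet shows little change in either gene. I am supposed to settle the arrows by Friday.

I can't erase either arrow using these samples. Those zygotes translated β-catenin freely for half an hour, and the morpholino left that protein alone. Roughly 20 minutes' worth gives near-normal skeletogenic transcript levels in this urchin. The photographs don't help, since embryos become animalized whether or not that first supply was made.

What I need is a fresh batch injected before fertilization, with siblings injected at 30 minutes and untreated controls. I'll harvest at about 10 and 15 hours to cover activation and maintenance. Alongside dri and foxO, I'll run foxA and gcm, which should drop below half of control on either schedule if the reagent works. I'll also fix embryos for a tbr in situ, because normal totals could mask patchy cells that never ingress.

I expect dri and foxO to disappear only in the injected eggs, in which case both arrows stay, though they may be indirect. The timing evidence is thin and comes from photorelease, so my 30-minute group will check that it holds for injection. Until then, I'll mark the old result inconclusive.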